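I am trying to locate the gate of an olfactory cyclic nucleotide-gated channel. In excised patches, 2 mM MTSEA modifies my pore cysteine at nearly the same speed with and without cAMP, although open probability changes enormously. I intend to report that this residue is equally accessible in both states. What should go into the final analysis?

Reporting equal accessibility now could mistake a shared rate ceiling for equal access. Millimolar reagent can nearly saturate modification, possibly because a slow rearrangement sets the pace, so even tenfold dilution may merely halve the rate.

Repeat both states at 0.1 mM. For each, fit τ = τmin × (1 + K/C) by plotting τ against inverse concentration with the intercept, τmin, free. Keep diluting until both rates respond, confirm that their ratio holds, and then compare it with the change in open probability. Saturation is sparsely documented, so let these dilutions decide.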